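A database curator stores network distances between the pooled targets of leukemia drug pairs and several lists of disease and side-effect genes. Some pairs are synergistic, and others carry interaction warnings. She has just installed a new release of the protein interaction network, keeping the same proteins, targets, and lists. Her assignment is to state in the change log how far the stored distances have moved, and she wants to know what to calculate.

Each pair is being compared with itself across releases, and the quantity of interest is distance alone. Trouble arises when closeness is used to infer risk, because synergistic pairs without warnings tend to be nearer to both toxicity and disease genes than antagonistic, flagged pairs. A change log makes no such inference, so the usual separation score serves.

A release adds and removes edges, which can alter paths both between and within sets. The calculation must therefore include both. For targets A and gene list B, find each protein's shortest path to the nearest member of the opposite set, and average over both sets to get d_AB. Average the distances to the nearest other member within each set to get d_AA and d_BB. Allowing for this internal spread gives s = d_AB − (d_AA + d_BB)/2.

Compute s on both releases with the same edge threshold, noting any disconnected proteins, and report Δs = s_new − s_old. A negative change means that the sets have become less separated. Propagation is unnecessary for this job.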